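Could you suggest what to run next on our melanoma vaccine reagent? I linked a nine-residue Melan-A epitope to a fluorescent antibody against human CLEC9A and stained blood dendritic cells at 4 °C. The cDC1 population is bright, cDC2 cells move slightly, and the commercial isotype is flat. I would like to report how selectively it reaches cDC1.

Check whether the peptide itself binds cells, which can happen in the cold and which your bare isotype cannot reveal. Make an equally peptide-loaded isotype. Stain both subsets with each conjugate below saturation, after 15 minutes with buffer, 100 µg/ml unlabelled anti-CLEC9A, 15 µM free peptide or both competitors. If free peptide largely removes isotype staining and the signal surviving receptor blockade, switch to a longer peptide or preferably a genetic antigen fusion, then retest. Evidence for this effect comes from one epitope in mice, so yours may behave differently.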